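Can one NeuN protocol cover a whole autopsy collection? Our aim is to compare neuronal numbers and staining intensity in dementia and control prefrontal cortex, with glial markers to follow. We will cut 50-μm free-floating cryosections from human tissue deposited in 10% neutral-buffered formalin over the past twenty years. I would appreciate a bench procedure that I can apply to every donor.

Collections like yours grow a brain at a time, so each specimen reaches the cryostat with a different exposure to formalin. The cells you eventually count reflect both the neurons present and how well your antibody recognises NeuN after that exposure.

Choosing an antibody on recent tissue alone is therefore risky. Under the conditions below, Abcam's rabbit monoclonal ab177487 gives strong labelling at one year and next to none at five or more. Its mouse monoclonal ab104224 labels numerous neurons even at twenty, so start there.

For retrieval, immerse the sections in tubes containing 10 mM sodium citrate and 0.05% Tween 20 at pH 6.0. Give them 20 minutes in a boiling water bath and chill on ice. Leave them in primary, diluted 1:5,000, for 18 hours at room temperature. Apply biotinylated anti-mouse IgG, then avidin-biotin complex, and develop for 10 minutes with glucose oxidase-nickel-DAB.

Not every laboratory sees the same pattern, so test your collection first. Take adjacent sections from the earliest deposits and compare ab104224 with your usual antibody, using the right secondary for each. Run briefly fixed cortex and primary-omitted sections with them.

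Your usual antibody can stay if neurons are abundant at both extremes and no scarcer than with ab104224. Change over if ab104224 reveals more. When both fail in old material only, explore other antibodies, dilutions or retrieval conditions. When briefly fixed material is empty as well, look for a reagent fault. This tells you whether staining fails, though not why, and partial fading can escape it.

Expect some weakening of NeuN regardless. Nissl also pales, so it cannot prove cell loss. Iba1 drops by five years and GFAP sometimes increases, which rules out a shared correction factor. Build your dementia and control groups with matching fixation durations before you measure anything.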